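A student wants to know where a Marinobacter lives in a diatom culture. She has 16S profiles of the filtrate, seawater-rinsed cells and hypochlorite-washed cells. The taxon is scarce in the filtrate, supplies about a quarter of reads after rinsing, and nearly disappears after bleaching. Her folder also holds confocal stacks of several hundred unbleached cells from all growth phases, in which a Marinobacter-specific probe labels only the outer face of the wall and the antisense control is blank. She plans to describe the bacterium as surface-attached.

**1. When can a decline after bleaching mislead?**

It can mislead when it is the only evidence of location. Internal bacteria can decline too, possibly because bleach damages their DNA or removes a plentiful extracellular stage.

**2. Which fact decides this case?**

Controlled, taxon-specific imaging of many cells throughout growth shows the bacterium only outside. Those cells were never bleached, so the treatment cannot have hidden an internal population.

**3. What should she report?**

She should call it surface-attached, as planned, and present both read percentages alongside the images.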